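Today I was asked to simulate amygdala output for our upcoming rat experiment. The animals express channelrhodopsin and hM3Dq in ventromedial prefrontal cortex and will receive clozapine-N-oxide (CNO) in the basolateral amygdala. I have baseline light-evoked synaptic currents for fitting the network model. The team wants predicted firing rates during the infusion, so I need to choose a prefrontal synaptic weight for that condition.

The default is to raise the weight because hM3Dq is excitatory at cell bodies, but that could reverse my prediction. At these terminals it can suppress transmission. I will provisionally multiply the weight by two-thirds, noting that the evidence is scant, comes from slices, and is not consistent across labs.

Before trusting any firing rates, I need light-evoked currents before and during 10 μM CNO, in slices without prefrontal somata, alongside channelrhodopsin-only controls. Mean drug amplitude divided by baseline will replace my placeholder. Its transfer to living rats remains an assumption.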